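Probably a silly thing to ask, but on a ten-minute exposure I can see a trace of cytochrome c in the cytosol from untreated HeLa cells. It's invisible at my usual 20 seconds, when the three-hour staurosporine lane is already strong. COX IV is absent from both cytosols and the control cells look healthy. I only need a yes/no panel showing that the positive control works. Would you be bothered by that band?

No, that wouldn't bother me. A trace of cytochrome c in untreated cytosol is normal, because a few cells in any culture are dying and fractionation always nicks a few mitochondria. You needed 30 times your usual exposure to see it, while the staurosporine lane is already strong at 20 seconds. With healthy controls and no COX IV in either cytosol, your positive control has clearly worked.

Use the 20-second exposure, with both lanes from the same blot and adjusted identically, and show COX IV and your cytosolic loading control underneath. Keep the long exposure with the raw data, and describe the result as a marked increase in cytosolic cytochrome c, rather than saying there is none in the controls.

I'd only look again if the control band became obvious at your normal exposure in later preps, in which case I'd make the lysis gentler. There's no need to repeat this one on account of that band, so go ahead and make the panel.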